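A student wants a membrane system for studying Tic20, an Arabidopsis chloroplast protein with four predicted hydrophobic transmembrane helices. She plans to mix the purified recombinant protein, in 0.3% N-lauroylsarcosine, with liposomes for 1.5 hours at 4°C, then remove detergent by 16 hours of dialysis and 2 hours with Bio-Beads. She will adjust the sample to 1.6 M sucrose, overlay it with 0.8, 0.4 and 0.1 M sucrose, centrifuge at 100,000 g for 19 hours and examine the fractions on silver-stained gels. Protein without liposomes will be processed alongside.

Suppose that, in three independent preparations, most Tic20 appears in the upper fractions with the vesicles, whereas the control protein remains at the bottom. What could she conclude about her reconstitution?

The useful feature of her gradient is that the protein has to travel upwards. Protein is denser than 1.6 M sucrose, so free or aggregated Tic20 should stay low unless something buoyant carries it.

Could the detergent do that carrying? A substantial amount would have to remain bound, yet N-lauroylsarcosine has a high critical micelle concentration and is readily dialysed, with Bio-Beads taking up more afterwards. Her control receives the same detergent, beads and sucrose and stays at the bottom, so these don't explain the flotation.

The more serious possibility is that Tic20 sticks to the vesicle surface as the detergent leaves, since flotation alone cannot distinguish that from insertion. To mislead her, though, most of the protein would have to remain attached through a 19-hour spin into protein-free layers while keeping four hydrophobic helices out of the bilayer. Weakly bound protein would tend to be left behind. The starting detergent also partitions into the liposomes and loosens their packing, giving those helices a route in as it is withdrawn. Some adsorbed or aggregated material may ride along, but I would not expect it to be the main population.

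Silver can also stain lipid, which would matter because lipid is concentrated in exactly those upper fractions. That material generally runs near the dye front, however, and would not explain a discrete band at Tic20's size together with its loss from the bottom fractions.

She can conclude that her procedure reproducibly puts most of the recovered Tic20 into stable association with liposomes, very probably by insertion, and she can proceed with these as proteoliposomes. If she wants to state explicitly that it is integral, refloating after sodium carbonate at about pH 11.5 or 1 M salt would strengthen the case. Native folding, orientation and channel activity remain separate questions.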